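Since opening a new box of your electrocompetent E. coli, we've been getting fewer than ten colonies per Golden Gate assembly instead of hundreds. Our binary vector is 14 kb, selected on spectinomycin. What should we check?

The likeliest cause is low competence in the new box, perhaps from warming in transit or storage. A 14 kb plasmid will show this sooner than a small one.

To check, electroporate 10 pg of pUC19 and select on ampicillin. At 10^10 cfu/µg, plating 1% of the recovery gives about 1,000 colonies. Alongside, transform 1 ng of a previously completed binary construct, and repeat both with old or borrowed cells if possible. If pUC19 is tenfold or more below specification, send us the lot number and counts to request a replacement.

If only the binary does poorly, confirm that the strain matches your last box and try fresh plates with 50 to 100 µg/ml spectinomycin. Add warm SOC immediately after pulsing and recover for 60 to 90 minutes, since resistance takes time to develop.

If both controls work, look at the assembly. Expect a time constant around 4 to 5 ms at 1.8 kV in a chilled 1 mm cuvette. Shorter pulses or arcing suggest salt, so clean up the reaction, elute in water and use 1 to 2 µl. With normal pulses, repeat a proven assembly using fresh enzymes and ligase buffer, whose ATP degrades with repeated thawing.

Meanwhile, spin down and plate the whole recovery, and screen the colonies you already have, as they may well be correct.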